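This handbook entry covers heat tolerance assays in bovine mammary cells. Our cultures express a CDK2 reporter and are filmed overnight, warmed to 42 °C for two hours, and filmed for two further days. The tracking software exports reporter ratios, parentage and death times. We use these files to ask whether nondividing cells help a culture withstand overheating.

1. Read CDK2 through the final frame. Stress can make cycling cells quiescent, and their survival can blur a comparison based on preheating labels.
2. Count these switches yourself, because the evidence comes from other stresses in one cell line. If they are rare, two groups suffice.
3. Otherwise, plot always-cycling, switching and initially quiescent lineages separately, so protected cells are not pooled with vulnerable ones.
4. Recheck from a fixed time after most switches, because switching requires surviving.
5. Compare wild type with p21 knockouts confirmed unable to rest, heated and unheated. Extra heat deaths in knockouts support protection.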